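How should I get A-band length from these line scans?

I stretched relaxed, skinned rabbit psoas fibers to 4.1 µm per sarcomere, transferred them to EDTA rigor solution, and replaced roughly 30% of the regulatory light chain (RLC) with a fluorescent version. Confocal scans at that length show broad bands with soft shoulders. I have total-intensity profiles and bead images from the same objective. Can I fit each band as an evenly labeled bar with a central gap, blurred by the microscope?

Each scan is the distribution of labeled myosin heads, smeared by the microscope's point spread function (PSF) and added to a background. An even bar is appropriate when heads along the filament had similar chances of receiving label.

That can fail after partial exchange in rigor when actin overlaps only part of the thick filament. Near 2.6 µm, the exposed region beside the bare zone tends to take up more RLC, probably because it is less crowded, although laboratories disagree about the pattern.

You exchanged at 4.1 µm. Thin filaments about 1.1 µm long would end 2.05 − 1.1 = 0.95 µm from the M-line, beyond the thick-filament tips at about 0.8 µm. There was no overlap to shelter any of the heads, so go ahead with your model.

1. Select straight, well-aligned sarcomeres and confirm their local spacing, since stretched fibers can be nonuniform.

2. Subtract the background measured beside the fiber, then center each profile on its M-line.

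3. Obtain the PSF along the fiber direction from your beads, and normalize its area to one.

4. Define B(x) as one between 0.08 µm and L/2 on either side of the M-line, and zero elsewhere. L is the A-band length, and the gap represents the bare zone.

5. Fit I(x) = a[PSF ⊗ B](x) + b, where ⊗ is convolution. Let L, the amplitude a and the nonspecific signal b vary, while keeping the PSF fixed.

6. Check the fit by looking for systematic residuals. Soft shoulders and a shallow central dip are ordinary consequences of blur.

7. Average L within each fiber, and report the mean and spread across fibers.

Expect a value near 1.6 µm. If yours is much larger, check the pixel calibration and whether stretching has pulled neighboring filaments out of register.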